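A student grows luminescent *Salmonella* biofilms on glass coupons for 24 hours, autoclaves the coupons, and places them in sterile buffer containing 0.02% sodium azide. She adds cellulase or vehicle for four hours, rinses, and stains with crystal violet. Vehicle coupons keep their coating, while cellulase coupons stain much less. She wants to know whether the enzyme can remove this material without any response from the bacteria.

**1. The usual approach treats biomass loss in dilute azide as independent of metabolism, although the cells may still be active. When does that flaw matter?**

It matters with living, established biofilms, which can need around 6% (w/v) azide for 2 hours to fall silent. That estimate has limited support, so one would titrate 0.5–10% while following luminescence, confirm that biomass holds, and test whether dispersal returns after washout.

**2. Does she need those steps?**

She does not, because the coupons were autoclaved. Dead cells cannot mount a response, and there is no metabolism to suppress or restore. Her azide merely discourages contamination, for which 0.02% is an ordinary dose. Raising it would add hazard without adding information.

**3. How should she analyze the readings?**

She should subtract the stained blank and calculate percent remaining as 100 × cellulase absorbance / vehicle absorbance. A reproducible decrease shows that the enzyme removes this material without bacterial help. The conclusion applies to autoclaved biofilm, since heating can alter the matrix.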